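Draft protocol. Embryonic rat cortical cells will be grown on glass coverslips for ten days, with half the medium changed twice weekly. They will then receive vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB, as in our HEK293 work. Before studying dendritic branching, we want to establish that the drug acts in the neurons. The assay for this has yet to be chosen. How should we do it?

Comments. A treatment with several downstream effects is moving into a new cell type. Effects that travel together in one cell can come apart in another, so the customary marker may miss a real response.

The tempting marker here is ATF4. In cortical neurons, however, these doses can leave it almost fully induced while translation partly recovers, and you could abandon an active treatment. This is unexplained and isn't seen by every laboratory. Check both outputs, because ATF4 alone won't reliably tell you whether ISRIB is working.

1. Add thapsigargin with the PERK inhibitor GSK2606414 at 2 µM, which should suppress neuronal ATF4.
2. Confirm that the ISRIB stock blocks ATF4 in parallel HEK293 cultures.
3. Co-stain ATF4 and MAP2 at about 6 and 24 hours, scoring neurons separately.
4. At five hours, label sister coverslips for 30 minutes with 50 µM homopropargylglycine in methionine-free medium. Include a cycloheximide control, and detect by click chemistry.
5. Accept partial recovery of neuronal translation as evidence of activity, even if ATF4 hardly changes.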